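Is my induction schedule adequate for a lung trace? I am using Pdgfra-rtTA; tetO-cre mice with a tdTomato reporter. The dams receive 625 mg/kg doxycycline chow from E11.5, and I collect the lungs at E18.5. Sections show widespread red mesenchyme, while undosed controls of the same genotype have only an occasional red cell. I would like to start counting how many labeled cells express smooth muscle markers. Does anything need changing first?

Rejecting these lungs because you used only chow would be a mistake. Under-labeling is a concern when induction starts at birth, probably because milk supplies too little doxycycline. In that case, you would inject each pup with 100 mg/kg intraperitoneally at P0 and keep the dam on medicated chow. Your experiment ends at E18.5, so the drug crosses the placenta throughout the labeling window, and maternal feeding is effective. Keep your schedule, and go ahead with counting the fraction of red cells that carry each smooth muscle marker.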